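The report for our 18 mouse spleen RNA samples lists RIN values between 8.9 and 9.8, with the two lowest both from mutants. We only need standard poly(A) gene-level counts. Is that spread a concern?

No, that spread is fine. RINs of 8.9 to 9.8 are excellent, particularly for spleen, and comfortably above the usual threshold of 7 or 8 for poly(A) libraries. The two lowest being mutants could easily be chance, and neither is meaningfully degraded.

Go ahead with all 18, without re-extracting or adding RIN to the model. Use the same input amount and prepare them in one batch if you can, or balance genotypes across batches. Around 20 to 30 million reads per sample is plenty for gene-level counts.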